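Cytokeratin staining is meant to count rare tumour cells in blood. Directly labelled antibodies find cells rich in this protein but miss most that have little, so validation on a bright cell line conceals the undercount. Amplified staining recovers many of them. Any procedure proved only on its most conspicuous target may leave fainter ones in the background.

Users of our centrifuges should keep this in mind with requests like the following.

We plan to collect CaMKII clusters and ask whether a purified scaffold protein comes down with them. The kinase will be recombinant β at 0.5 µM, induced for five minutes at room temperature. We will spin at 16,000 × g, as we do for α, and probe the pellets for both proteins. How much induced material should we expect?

Expect little above the control. The spin was proved on α, your equivalent of the bright cell line. Most β clusters stay in the supernatant at that force, probably because they are smaller or less dense. Any scaffold bound to them would stay there too, and you could wrongly decide that it does not bind.

Unlike dim cells, these clusters will not be rescued by brighter detection, since they never reach the pellet. Book the ultracentrifuge, where induced β pellets above its non-induced background. Pre-clear your protein stocks at 100,000 × g for 45 min at 4 °C. After induction, spin at 100,000 × g for 30 min, also at 4 °C. Bring non-induced reactions and scaffold-only tubes in both buffers to measure what sediments anyway, and quantify pellet and supernatant for each protein.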